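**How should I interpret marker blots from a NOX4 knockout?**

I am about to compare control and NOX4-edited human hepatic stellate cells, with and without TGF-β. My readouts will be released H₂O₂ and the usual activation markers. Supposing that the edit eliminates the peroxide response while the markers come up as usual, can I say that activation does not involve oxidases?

**Best answer:** You would need to remove the other oxidase first. In these cultures, NOX1 can sustain activation after NOX4 is lost, and silencing it as well removes essentially all induction. Its expression does not rise, so an unchanged qPCR result cannot exclude it. Not every lab gets the same result, so find out how your cells behave.

Give control and edited cells either scrambled or NOX1 siRNA, and confirm knockdown by immunoblot. Use transient silencing, since a stable double knockout may be hard to obtain. Treat each group with vehicle or 2 ng/mL TGF-β1, then run Amplex Red at 24 hours and measure α-SMA and collagen I at 48 hours.

Divide H₂O₂ by mg protein and hours, and compare those rates directly. Pooled CRISPR-edited hTERT-HSC cells have a raised baseline, which disappears from view when each genotype is normalised to its own vehicle.

If only double depletion impairs induction, call the oxidases redundant. Reserve "oxidase-independent" for induction that survives when H₂O₂ is actually low.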